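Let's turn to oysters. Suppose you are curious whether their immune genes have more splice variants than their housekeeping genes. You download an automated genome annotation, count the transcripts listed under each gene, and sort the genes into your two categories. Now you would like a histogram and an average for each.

Before averaging anything, tabulate the whole annotation and look where the counts end. Do they trail away, or hit a wall? Ensembl's release 112 for Atlantic salmon stops at ten, possibly because the software keeps no more. If your oyster counts also stop abruptly, read the last value as "at least this many". Taking it literally would shortchange the richer category most. Report each category's share at that value, then leave those genes out of both averages, and say that your averages cover only the remainder. If the counts trail away, keep everything.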